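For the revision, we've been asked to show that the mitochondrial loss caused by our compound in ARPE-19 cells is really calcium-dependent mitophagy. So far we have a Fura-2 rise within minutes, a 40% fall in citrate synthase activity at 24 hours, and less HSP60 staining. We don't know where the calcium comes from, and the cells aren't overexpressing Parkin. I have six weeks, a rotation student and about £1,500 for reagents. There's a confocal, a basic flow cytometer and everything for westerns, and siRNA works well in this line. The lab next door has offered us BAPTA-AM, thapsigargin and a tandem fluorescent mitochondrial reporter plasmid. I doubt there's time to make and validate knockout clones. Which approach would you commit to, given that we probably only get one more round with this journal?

I'd commit to the tandem reporter with siRNA, backed by biochemical rescue. Your current data could also reflect reduced biogenesis, and BAPTA-AM alone won't settle calcium dependence because it can inhibit autophagy generally, even at the customary 10 µM.

1. In weeks one and two, establish the reporter by confocal at 6, 12 and 24 hours, using 1 mM deferiprone for 24 hours as a Parkin-independent positive control. Count red-only puncta in at least 30 moderately expressing cells per condition, blinded, and confirm LAMP1 overlap. Use flow only if your cytometer excites the red protein well.

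2. Meanwhile, find the calcium source with Fura-2. Compare normal buffer, calcium-free buffer with 0.5 mM EGTA, and calcium-free buffer after emptying the ER with 1 µM thapsigargin. Losing the response in EGTA indicates influx, while losing it only after depletion indicates ER release. Keep thapsigargin out of long experiments because it disrupts autophagy.

3. In weeks three and four, knock down ATG7 and FIP200 separately, using 10 to 20 nM siRNA for 48 to 72 hours, and verify by western. Look for rescue of the reporter, citrate synthase and HSP60. Include 100 nM bafilomycin for the final six hours as a reporter control.

4. Alongside this, preload 5 µM BAPTA-AM for 30 minutes, wash, and confirm that it blunts the calcium rise. Bracket with 2.5 and 10 µM, since the usable dose in ARPE-19 is uncertain. Under matching conditions, test mitophagy, viability and LC3 flux in untreated, compound-treated and starved cells. Flux is normalised LC3-II after two hours with bafilomycin minus that without. Reject any dose that suppresses it, however well it preserves mitochondria. Blocking your compound while sparing general flux and deferiprone-induced mitophagy is the persuasive result. Add an independent intervention, such as low-calcium medium for influx or siRNA against all three IP3 receptors together for ER release.

5. Reserve the last fortnight for completing three independent repeats and writing.

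Budget roughly £700 for siRNAs, £500 for antibodies and £300 for consumables, and give the student the westerns. Skip knockouts and Parkin overexpression. If transfection is poor, score endogenous HSP60 inside LAMP1 vesicles with lysosomal protease inhibitors. If chelation only works at doses that suppress flux and the second intervention is inconclusive, claim mitophagy accompanied by a calcium rise.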